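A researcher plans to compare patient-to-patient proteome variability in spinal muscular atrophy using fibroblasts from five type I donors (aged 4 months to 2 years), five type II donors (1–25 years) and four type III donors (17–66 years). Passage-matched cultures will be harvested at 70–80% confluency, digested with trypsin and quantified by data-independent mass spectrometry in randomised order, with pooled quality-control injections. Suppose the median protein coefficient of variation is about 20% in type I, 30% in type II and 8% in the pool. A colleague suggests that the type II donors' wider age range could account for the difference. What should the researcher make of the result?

I'll follow the variation from donor to final number. Age can influence the cells in a biopsy, and a span of 1–25 years crosses growth and puberty. But the donor's hormones and tissue environment are left behind when fibroblasts are expanded in common medium. Some epigenetic memory survives, while matching passage and confluency limits differences in senescence and growth state.

Digestion and measurement then add noise. Subtracting the pool's 8% in quadrature leaves about 18% for type I and 29% for type II, so instrument noise barely touches the gap, and randomisation keeps drift from favouring either group. Pooled injections miss variation in culture and digestion, however, so that remains in both figures.

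How much would age have to contribute? Going from 20% to 30% requires an independent component of about 22%, more than all the non-instrument variation in type I. Age would have to explain over half the type II variance for a typical protein. I can believe that for some matrix or senescence proteins, but it is unlikely for the median of thousands. The type III donors offer a check, since they span 49 years against 24. If they vary less than type II, a simple age-range explanation fails, although an effect specific to childhood would remain possible.

At the final calculation, I am more concerned that one unusual line or digest among five could raise thousands of coefficients together. Recalculating with each donor omitted would reveal that.

I would read the result as greater variability among these type II cultures, with age range unlikely to be the main cause. The researcher should compare the type III value and see whether type II profiles order by age. If the gap survives omitting each donor, it is reasonable to report it as greater heterogeneity in this small cohort, without claiming that SMA type causes it.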